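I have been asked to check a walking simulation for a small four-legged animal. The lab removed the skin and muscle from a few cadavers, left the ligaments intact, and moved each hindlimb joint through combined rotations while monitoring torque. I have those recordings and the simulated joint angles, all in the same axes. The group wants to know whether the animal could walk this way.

My first thought is to fail any frame outside the cadaver range, since stripping muscle frees a joint. But that rule could fail a real walk. These are only a few individuals, fragile joints get pushed gently, and mounting may fix together bones that normally move. Ordinary walking can pass a cadaver limit by roughly 20°, and cadavers can disagree by twice that, however well the axes match.

What I most need, then, is bone poses from living animals over the whole stride, ideally from biplanar X-ray video. I will ask for those first and judge the gait chiefly against them. Living motion need not sit centrally in the cadaver range or combine rotations in the same way.

Meanwhile, I have five jobs.

1. I will tabulate each specimen's limits, with the other two rotations at each. Equal excursions can hide shifted endpoints.
2. I will inspect sampling density and stopping torque near disputed poses. If the tissue allows, we can push harder, discarding trials with loosening or tearing.
3. I will find each disputed pose's distance to the nearest sampled pose, using arccos((trace(AᵀB) − 1)/2) for rotation matrices A and B.
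4. I will compare that distance with how far each cadaver, left out in turn, exceeds the rest. This will miss any undersampling they share.
5. I will run and report the simulation with both measured and widened limits.

If the excess resembles specimen variation, I will state its size and say that it does not exclude the gait, though confirmation needs living kinematics. I can still reject bone interpenetration, disarticulation, or poses far beyond plausible variation. The evidence behind the 20° figure is thin and its cause is unsettled, so I must check it against our own animals and avoid making it a fixed allowance.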